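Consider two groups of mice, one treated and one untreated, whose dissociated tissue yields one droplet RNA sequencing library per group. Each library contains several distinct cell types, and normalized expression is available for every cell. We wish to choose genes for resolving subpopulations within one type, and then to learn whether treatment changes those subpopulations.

Model measured expression as true expression multiplied by a gene-specific library factor. For gene g in cell type c, the between-library log2 difference becomes D(g,c) = B(g,c) + L(g), biology plus artifact. Scaling by total counts leaves L, and one cell type cannot separate the terms. However, a large L recurs in every type.

Therefore, flag genes with |D| > 1 and matching signs throughout, and omit them from PCA. Spare coherent programs, since B can also be shared. Cmss1 and Cdk8 sometimes behave like this, on observational evidence, so omit them alongside Gm42418 and Malat1, and inspect their D values.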